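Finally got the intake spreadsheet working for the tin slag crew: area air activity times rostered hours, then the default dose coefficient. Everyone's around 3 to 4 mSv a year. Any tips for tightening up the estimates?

The biggest improvement would be personal air sampling. Area monitors often underestimate what people breathe by several times, because shovelling, sweeping and bagging raise dust right at the face. Everyone landing at 3 to 4 mSv mostly reflects their shared air figure and similar hours, so treat that range as provisional. Some could be above 6 mSv, the usual threshold for classifying workers.

I'd put inhalable samplers, such as IOM heads at 2 L/min, on two or three people per job, aiming for at least six full shifts per job and including cleaning and maintenance. Avoid seven-hole heads, which can undersample coarse dust. Use each job's arithmetic mean with actual hours worked, and resample the most exposed individuals, since colleagues can differ twofold. If pumps are scarce, start with the dustiest tasks and keep area results for background periods. Check that the spreadsheet's breathing rate fits the job, 1.2 m³/h for light work or 1.7 for heavy, and only credit respirators where fit and use are documented.

Next, have the slag and some airborne dust analysed for the uranium and thorium series. Smelting disturbs equilibrium, driving lead-210 and polonium-210 into the fume and flue dust. If you count gross alpha, wait about five days for radon and thoron progeny to decay, correct for self-absorption, and apportion the activity among the nuclides. Applying a coefficient per becquerel of parent to total alpha activity can overstate the dose severalfold.

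Then check that the coefficients suit the material, using ICRP 137 or whichever set your regulator requires. The 5 µm default particle size is a reasonable start, and glassy slag is generally poorly soluble. Impactor measurements and solubility tests are worth paying for if doses remain near a decision level.

Even personal sampling can understate individual intakes, so check long-serving workers and anyone approaching 5 to 6 mSv with thorium bioassay, usually repeated 24-hour urine samples by ICP-MS. First ask the lab whether the expected signal would exceed its detection limit and a dietary baseline from unexposed people. At lower doses, rely on the air results.

Finally, add external gamma from personal dosimeters, since it can rival inhalation near stockpiles, and check radon and thoron in enclosed stores. Weigh the filters too, because dust mass times the slag's specific activity gives a cheap check on your counting.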